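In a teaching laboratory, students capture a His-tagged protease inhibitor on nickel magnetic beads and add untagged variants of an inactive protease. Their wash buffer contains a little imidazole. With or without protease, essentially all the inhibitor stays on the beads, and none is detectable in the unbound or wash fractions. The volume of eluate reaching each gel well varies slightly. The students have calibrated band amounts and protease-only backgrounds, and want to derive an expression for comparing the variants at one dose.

Let B be inhibitor input, r its retained fraction, f the protease bound per retained inhibitor, and g the fraction loaded. The inhibitor band contains grB, and the background-corrected protease band contains grBf. Their ratio is f.

When imidazole strips bait and binding protects it, r carries part of the difference between variants, and cancelling it discards that part. Here retention is essentially complete even without protease, so r is about 1 throughout and division removes only loading variation.

Therefore, divide corrected protease by recovered inhibitor as usual, and report f(mutant) / f(wild type).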